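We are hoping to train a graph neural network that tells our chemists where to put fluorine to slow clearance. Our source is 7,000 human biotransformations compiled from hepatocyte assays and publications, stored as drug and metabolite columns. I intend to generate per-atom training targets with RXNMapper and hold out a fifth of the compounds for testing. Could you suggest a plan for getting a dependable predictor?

Your two columns leave out the co-reactants, so atoms added during metabolism come from nowhere. RXNMapper may fill those positions with existing atoms, making an untouched carbonyl appear reactive. Your network could learn that error and recommend fluorinating the wrong region, while a test set labelled the same way would conceal it.

Build the targets from maximum common substructure (MCS) alignment. Before any chemical rules, expect roughly a third as many partly correct labels as with RXNMapper. LocalMapper is about as good as MCS. The ranking has a narrow basis and its explanation is only probable, so verify it locally.

First remove multistep records, simultaneous transformations and chiral inversions. Standardise charges and tautomers, then sort by heavy-atom count and subgraph containment.

For additions, mark atoms that acquire a neighbour, using the carboxyl carbon for carnitine conjugation. Catch glutathione conjugates first, as their bond orders may change, and mark the atom bonded to the incoming sulfur.

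For eliminations, mark the carbon leaving at the cut, or the atom left behind when a heteroatom departs. In ester hydrolysis, mark the carbonyl carbon, or phosphorus or sulfur for inorganic esters.

Among the complex remainder, mark the halogen-bearing carbon in oxidative dehalogenation, and hydrogen or charge changes where skeletons match. Otherwise use a looser MCS to find altered environments, marking both carbons for epoxide hydrolysis and the carbonyl carbon for lactone hydrolysis. Throughout, include symmetric atoms and store which rule fired.

Before training, have a chemist label n = 1.96²p(1−p)/e² random records, about 140 for accuracy p = 0.9 and margin e = 0.05. Score each mapper's exact, partial and neighbour-only matches separately, because overlap alone forgives false targets. Search the partials for atoms moved into added groups. Finally, review complex cases most closely, then train and evaluate against chemist-checked labels.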